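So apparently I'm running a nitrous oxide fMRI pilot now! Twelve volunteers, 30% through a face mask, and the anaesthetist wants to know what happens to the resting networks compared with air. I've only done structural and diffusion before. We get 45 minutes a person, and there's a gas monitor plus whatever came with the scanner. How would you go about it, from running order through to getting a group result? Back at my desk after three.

I'd use a within-person comparison of air and nitrous oxide, with the mask on throughout and breathing recorded carefully, because changes in CO2 and motion can both masquerade as network effects.

Allow eight minutes for setup, six for a T1 and fieldmaps, eight for air, five for wash-in, eight for nitrous oxide and five for oxygen washout, leaving five spare. Start the drug run once end-tidal nitrous oxide plateaus. Air first avoids carryover but confounds drug with time, so if two visits are possible, counterbalance across days. Match inspired oxygen and flow between conditions, using enriched air if necessary. Have the anaesthetist cover screening (including B12 deficiency and pregnancy), scavenging and a plan for vomiting.

Use your centre's standard resting sequence, ideally around 2.5 mm with a TR near one second, and eyes open on a cross. Log end-tidal gases alongside the scanner's pulse trace and breathing belt, synchronised to the triggers, and collect sleepiness ratings after each run. Rehearse once first, since masks often leak or won't fit inside the head coil.

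Preprocess with fMRIPrep, then run independent component analysis (ICA) on each run with MELODIC and label the noise components, since artefacts can survive tissue and physiological regression and mimic increased connectivity. Use CONN to regress those out together with motion, pulse, breathing, CO2, white matter and CSF signals, censor volumes with over 0.5 mm displacement, and filter at 0.008 to 0.09 Hz. Require about five usable minutes per condition. With a standard atlas, average the Fisher-transformed correlations within three or four networks chosen beforehand.

For the group result, run paired t tests with Holm correction, and plot everyone's difference with the mean and confidence interval. Check whether those differences track CO2 or motion. Report results with and without ICA cleaning, which can reverse their direction and may remove neural signal too. If they disagree, substitute phase-randomised noise regressors to check whether regressor count alone explains it. Group ICA with dual regression is a good alternative for exploratory maps. Twelve people will only reliably reveal large effects, and nitrous oxide dilates cerebral vessels, so describe the findings as preliminary changes in BOLD connectivity.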